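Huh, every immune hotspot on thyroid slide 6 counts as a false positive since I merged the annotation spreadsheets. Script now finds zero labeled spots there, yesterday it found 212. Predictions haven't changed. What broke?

The merge most likely broke the match between slide 6's annotations and its spots, and the script is treating missing labels as negative.

Look for those 212 rows in the merged file. If they're there, compare one with yesterday's version for a changed slide ID (6 versus 06), barcode suffix, stray whitespace or label spelling. Also check whether the labels landed in a second column, such as label.y. If the rows are gone, an inner join or deduplication probably dropped them. Visium barcodes repeat across slides, so deduplicating on barcode alone can do this.

Rebuild from the originals by stacking the sheets and left joining onto your spots by slide ID plus barcode. Confirm you get 212 again, and check the other slides' counts for partial losses.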